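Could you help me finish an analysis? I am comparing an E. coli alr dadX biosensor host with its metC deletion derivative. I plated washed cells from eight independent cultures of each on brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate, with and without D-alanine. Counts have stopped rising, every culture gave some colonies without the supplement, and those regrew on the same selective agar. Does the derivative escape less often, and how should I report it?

Start by dividing each culture's confirmed escapees by the viable cells plated, calculated from its supplemented plates and dilution factors. You can use your counts as they stand. D-alanine escape tends to be underestimated on plain LB, where cells with weak walls probably burst, but your agar already provides sucrose and magnesium. You have no need to replate or adjust anything.

Next, plot the eight frequencies for each strain on a logarithmic axis. Treat the culture as the replicate, and show any unusually high values, since an early mutation can leave many descendants.

Then subtract the parent's mean log frequency from the derivative's, calculate a Welch 95% confidence interval, and back-transform to obtain a ratio. An interval wholly below one supports reduced escape. If it spans one, the plates have not established a difference, although the deletion could still help where the sensor is used.

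Finally, report each strain's geometric mean frequency and the ratio, all with intervals, and state the agar recipe and incubation conditions.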